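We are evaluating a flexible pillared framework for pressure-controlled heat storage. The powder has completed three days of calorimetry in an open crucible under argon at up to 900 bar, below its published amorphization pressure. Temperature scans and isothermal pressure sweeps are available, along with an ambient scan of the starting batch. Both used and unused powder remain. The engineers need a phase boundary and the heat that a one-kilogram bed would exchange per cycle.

Each calorimetric peak comes only from crystals that still transform, yet the software divides its area by all the powder weighed in. A gas that enters the pores can reduce that active share within hours and lastingly move the transition by tens of kelvin. An amorphization limit obtained in another medium does not exclude this. We will therefore treat the used powder as a separate material. The effect is known from ZIF-4 in nitrogen, so its size here must be measured.

1. We will establish a baseline on unused powder, recording particle size, calorimetry and diffraction across the transition, including the fraction that never switches.

2. Before combining any data, we will scan the used powder at ambient pressure, searching well beyond the original peak position for a faint signal.

3. We will quantify its phases by diffraction above and below the transition, looking especially for a dense polymorph, which evacuation is unlikely to reverse. With each w a fraction of total mass, the active fraction is f = 1 − w(dense) − w(untransformed).

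4. We will tabulate ΔS(total) and ΔS(active) = ΔS(total)/f. The latter is a lower bound if some inactive material cannot be quantified. The bed's heat per kilogram will be estimated as TΔS(total) for exposed powder.

5. Unused portions will be held under argon for increasing times, from hours to days, and remeasured at ambient pressure until the results plateau. Any empty-framework pressure data will come from a non-penetrating fluid.

6. The boundary will be fitted through pressurized points alone. The post-exposure ambient point will be shown separately, since venting probably changes the gas content.

7. We will compare the slope with Δv/ΔS(active), where Δv is the specific volume change, and compare isobaric heats with the isothermal sweeps. Fading heat at a nearly steady slope would suggest accumulating inactive mass. Stored powder will be rechecked before further cycling.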